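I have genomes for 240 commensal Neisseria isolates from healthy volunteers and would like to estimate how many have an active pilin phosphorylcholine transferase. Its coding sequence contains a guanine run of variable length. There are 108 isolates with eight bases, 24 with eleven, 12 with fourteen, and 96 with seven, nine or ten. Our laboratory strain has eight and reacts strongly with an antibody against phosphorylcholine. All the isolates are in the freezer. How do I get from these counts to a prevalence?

The decision that matters most concerns the 36 isolates with eleven or fourteen bases. Keep them out of the ON count until tested. Their frame is intact, but the run encodes part of the enzyme, and even one additional glycine can eliminate detectable modification.

1. Make separate columns for reading frame and function. Take eight as the proven reference and calculate d = length − 8.
2. Predict ON for the 108 isolates with d = 0, provided the rest of the gene matches the reference.
3. Predict OFF for the 96 whose d is not divisible by three, after checking that the frameshift is too early to spare a functional protein.
4. Enter "in frame, function unresolved" for d = 3 and d = 6. In a binary export, these values should be missing.
5. Report A/N to (A + U)/N, where A is the ON count, U the unresolved count and N the total. You get 108/240 to 144/240, or 45% to 60%. Scoring by frame alone would present the upper limit as the answer.
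6. Thaw several independent isolates of each unresolved length, plus active and frameshifted controls. Assay pilin by denaturing immunoblot or mass spectrometry, because nearby sugars can hide phosphorylcholine from antibodies on whole cells. Resequence the run in those same cultures, as it can change during growth.
7. Before accepting any negative, verify that pilin is present. Its expression can switch independently.
8. Call a length ON if the modification is consistently present and OFF if it is consistently undetectable, then update the range. Where isolates sharing an allele disagree, inspect the other pathway genes.

Do not skip the assay by assuming that the longer runs are inactive. Loss of function from one extra codon is supported by evidence from just one enzyme, and the mechanism is unknown. Any length shown to work in your gene should count as ON.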